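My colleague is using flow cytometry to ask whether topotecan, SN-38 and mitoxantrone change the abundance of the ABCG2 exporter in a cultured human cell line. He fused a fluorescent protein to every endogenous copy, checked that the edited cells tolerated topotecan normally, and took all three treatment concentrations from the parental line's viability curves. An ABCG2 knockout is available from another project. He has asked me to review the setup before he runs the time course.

The fusion was checked only with topotecan, yet it must protect these cells against three drugs. SN-38 is a close relative, but a tag can preserve resistance to one analogue and reduce it severalfold for another. A fluorescence difference could then reflect unequal toxicity.

He should run parental, edited and knockout viability curves together for each compound, covering the knockout's sensitive range through to beyond parental tolerance. Using half-maximal inhibitory concentrations, he should report parental divided by edited as the loss, and edited divided by knockout as the remaining protection. Small shifts need repeating. Whether this particular fusion is impaired cannot be predicted without those curves.

A moderate loss would leave the line usable for tracking expression, as long as it is clearly more resistant than the knockout each time. Knockout-like sensitivity would call for redesign.

Next he should choose dose series from the edited line's curves and record growth alongside fluorescence. That line is also the proper reference for further edits. Claims about the native dose response need transcript measurements in parental cells.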